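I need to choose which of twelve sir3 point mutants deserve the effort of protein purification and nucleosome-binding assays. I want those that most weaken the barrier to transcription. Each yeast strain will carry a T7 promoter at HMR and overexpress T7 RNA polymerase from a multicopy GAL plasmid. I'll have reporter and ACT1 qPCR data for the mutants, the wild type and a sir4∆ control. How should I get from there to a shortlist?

Your shortlist depends on harvesting while the barrier is strong. Wild-type HMR represses T7 transcription around 200-fold two hours into induction. In cells maintained in galactose it manages only around 2.5-fold, for unknown reasons, leaving little room to separate mild mutants from severe ones.

1. Grow the panel under selection in 2% raffinose to roughly OD600 0.7, and sample before induction.
2. Add warm galactose to 2%, maintain density with galactose medium, and collect at two hours.
3. Verify a strong sir4∆ signal, equal polymerase by immunoblot, and the background in polymerase-free cells.
4. Quantify random-primed cDNA from total RNA. For each strain, divide the sir4∆ reporter/ACT1 value by that strain's value. Undetectable signals give lower bounds.
5. Rank the mutants from least to most repressed, stating the induction time.

Continuous cultures would be usable only if they reproduced the early repression in your control pair at matched density. Purify the mutants whose two-hour ratios fall furthest below wild type.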